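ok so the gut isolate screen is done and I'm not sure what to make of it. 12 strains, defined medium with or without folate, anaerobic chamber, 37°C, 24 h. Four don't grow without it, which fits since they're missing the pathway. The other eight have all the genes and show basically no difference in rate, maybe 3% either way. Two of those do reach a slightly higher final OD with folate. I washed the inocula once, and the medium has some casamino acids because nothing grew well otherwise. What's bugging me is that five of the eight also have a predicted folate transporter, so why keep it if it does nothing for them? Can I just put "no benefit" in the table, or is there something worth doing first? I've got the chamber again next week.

Yes, but write "no detectable growth rate benefit in this medium at 37°C". That's normal for strains that make their own folate. Note the two higher final ODs separately until they replicate.

The transporter could still pay off when precursors are scarce, or through savings too small for growth curves to show. Your casamino acids also supply products of folate metabolism, such as methionine, which lowers demand. Folate contamination is less likely, since the four auxotrophs didn't grow.

Next week I'd retest the eight with and without folate, using vitamin-free casamino acids, two washes, a folate-free preculture and an auxotroph control. Add a set without the precursor pABA if your medium contains it, or with enough sulfamethoxazole to slow growth. Folate rescue in just those five would suggest the transporter works.

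If nothing shows, check a few below and above 37°C, since a vitamin's benefit can vanish at the growth optimum. Evidence for that is mixed, and it may not apply to folate.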